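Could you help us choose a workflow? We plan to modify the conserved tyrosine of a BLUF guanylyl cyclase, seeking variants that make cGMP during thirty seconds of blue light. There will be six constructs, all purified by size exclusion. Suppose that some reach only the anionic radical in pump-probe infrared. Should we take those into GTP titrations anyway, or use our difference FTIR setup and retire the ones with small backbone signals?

Your second route checks one indirect negative with another, which helps only if the second sees everything that the first might miss. A pulsed measurement can overlook an improbable step whose product piles up under steady driving. A subtracted measurement has its own blind spot, namely anything present on both sides.

In your case, thirty seconds of light might build a useful signaling population from an invisible yield per pulse. Meanwhile, backbone signals might be small because some protein adopts the lit conformation unprompted. You would risk retiring a good cGMP producer.

These are proposed mechanisms, and I can't say that they operate in your enzyme. However, a related ATP-using cyclase can look stalled, give feeble FTIR bands and still have about the parent's kcat/KM under continuous illumination.

So do the titrations on all six, with the light on throughout. Fit kcat and KM separately, since a lower KM can conceal slower turnover in the ratio. Include unilluminated reactions, where a rate above the parent's would suggest pre-activation. Beforehand, check for a flavin red shift under sustained light. Even a partial shift is a reason to assay that construct first, though the unshifted ones still need their turn.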